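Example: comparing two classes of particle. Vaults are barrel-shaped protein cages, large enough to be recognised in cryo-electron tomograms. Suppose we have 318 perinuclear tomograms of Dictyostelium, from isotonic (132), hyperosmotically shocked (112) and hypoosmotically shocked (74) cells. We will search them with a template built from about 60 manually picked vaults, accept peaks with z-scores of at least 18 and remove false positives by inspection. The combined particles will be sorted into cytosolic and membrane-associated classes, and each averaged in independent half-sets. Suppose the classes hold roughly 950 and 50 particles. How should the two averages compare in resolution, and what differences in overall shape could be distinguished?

Subtomogram averaging was built on large, rigid, repeated particles seen in varied orientations, and vaults meet most of those needs. They are big enough to align individually, and their high rotational symmetry, usually 39-fold, makes even 50 particles useful. That symmetry also eases the missing wedge if membrane-associated vaults have preferred orientations. It would erase one-sided features, though, and imposing symmetry between the two ends would obscure the membrane contact, so check a reconstruction without it.

Template selection could matter more. A stringent threshold favours vaults resembling your template, so half-vaults or badly distorted ones could be missed. Modest shape changes should still pass, and at that threshold, with inspection, averaging noise into a false vault is unlikely.

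You should expect the cytosolic average to be clearly better resolved. Nineteen times as many particles gives roughly 4.4 times the amplitude signal-to-noise ratio, although resolution improves much less than that. Rough expectations are 2 to 4 nm against 4 to 7 nm, depending on sampling and symmetry. Both should show the barrel, waist and caps, letting you distinguish changes of several nanometres in length or width, or a missing cap, but not subtle subunit rearrangements. Filter both to the poorer resolution and compare against random 50-particle cytosolic subsets matched for osmotic condition.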